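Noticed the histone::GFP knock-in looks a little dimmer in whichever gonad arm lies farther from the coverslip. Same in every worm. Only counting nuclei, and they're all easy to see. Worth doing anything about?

No, that's normal. Light to and from the far arm passes through more tissue, often including the gut, so scattering and aberration make it look dimmer. Since every nucleus is easy to see, your counts are fine. It would only matter if you later compared intensities, in which case stick to the near arm.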